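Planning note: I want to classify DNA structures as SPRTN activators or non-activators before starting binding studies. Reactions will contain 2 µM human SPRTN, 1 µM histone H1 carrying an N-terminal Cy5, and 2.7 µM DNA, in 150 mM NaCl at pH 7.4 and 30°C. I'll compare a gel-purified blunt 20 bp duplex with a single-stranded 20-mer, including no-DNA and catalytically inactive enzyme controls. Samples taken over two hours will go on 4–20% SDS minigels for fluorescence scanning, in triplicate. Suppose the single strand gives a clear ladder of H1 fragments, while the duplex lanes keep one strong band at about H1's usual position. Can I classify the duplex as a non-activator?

The single-strand ladder would show that my enzyme works and that H1 is cleavable, with the controls excluding a contaminating protease. Gel purification makes free single strands a minor concern, and a typical 20 bp duplex is stable at 30°C in this salt, apart from end fraying. DNA also exceeds either protein in molar terms, so gross shortage is unlikely. What I need to know is how much activity could hide behind one strong band.

I only see products that retain the N-terminal Cy5. A cut near that end would release a small labelled peptide and deplete the main band, which I could quantify. A cut near the C-terminus would leave a fully fluorescent, nearly full-length protein. H1 is about 21 kDa, so losing five to ten residues removes around 0.5 to 1 kDa, or 2 to 5%. A 4–20% minigel spreads a tenfold mass range over roughly 4 cm, making that a shift of about 0.4 to 0.8 mm, comparable to the thickness of a strong band. Every H1 molecule could be clipped and still run at about the usual position. Triplicates would not improve that resolution.

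Is such limited cutting plausible? H1 has a long, disordered, lysine-rich C-terminal tail that binds duplex DNA well. The duplex also carries twice the charge of the single strand, so it could protect much of the tail while leaving its tip accessible. The two DNAs may thus change how the substrate is presented as well as whether SPRTN is switched on. Fraying blunt ends could provide the unpaired DNA that helps activate it, and any resulting SPRTN autocleavage would be invisible in the Cy5 scan.

I cannot classify the duplex as a non-activator, because the risk of missing real activity is too large. I could only say that it does not support extensive H1 fragmentation. Before assigning it, I will compare H1's intact mass after duplex reactions with active and inactive enzyme, and stain the existing gels for total protein to look for autocleavage above the no-DNA level.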